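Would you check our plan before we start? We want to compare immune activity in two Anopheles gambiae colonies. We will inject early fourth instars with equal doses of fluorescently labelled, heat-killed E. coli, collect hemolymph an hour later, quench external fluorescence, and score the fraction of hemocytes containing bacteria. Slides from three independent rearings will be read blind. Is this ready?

With a killed stand-in, I always ask whether it will still be around when its effect is measured. A degradable stimulus may vanish during a long wait, taking the response with it. This probably explains why larvae given dead E. coli become adults with essentially no added protection, although live bacteria or durable beads do protect.

Your measurement comes after one hour, in the same larva, with no metamorphosis in between. Hemocytes recognize and engulf dead bacteria readily on that timescale, which is why labelled, killed cells are a standard material for phagocytosis assays. The plan is ready, so run it with the heat-killed preparation as written.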